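**Study guide: Position and identity**

Stalling transcription by leaving out a nucleotide is meant to locate start sites from RNA lengths. The stall can leak, however, letting RNA from a later start grow as long as that expected from an earlier one. Labelling the first nucleotide exposes the substitution.

Native gels are used to count strands in folded guanine-rich DNA. Certain loop arrangements slow a single strand until it runs among multistranded forms, so magnetic resonance or melting curves must decide. RNA sizing and native gels both mislead when different molecules reach one position.

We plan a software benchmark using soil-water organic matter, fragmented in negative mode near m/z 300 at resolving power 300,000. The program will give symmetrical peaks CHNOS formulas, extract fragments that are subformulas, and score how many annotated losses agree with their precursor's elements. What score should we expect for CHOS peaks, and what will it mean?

Again a position supplies the identity, so its other occupants go uncounted.

| Case | Position | Assumed | Also possible |
|---|---|---|---|
| RNA | Length | Earlier start | Read-through |
| DNA | Mobility | Several strands | Slow monomer |
| Spectrum | Mass, within 1 mDa | CHOS isomers | Ions with P, Cl or F |

Expect perfect agreement, because disagreement is removed before scoring. Mixed peaks, whose frequency is unknown, would be certified along with pure ones.

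For a meaningful score, match recalibrated, measured mass differences before filtering, at ±0.2 mDa, against losses that include P, Cl and F. As a rough guide, expect sulfur-containing losses to average 60–80% of a CHOS precursor's matches, with wide variation between peaks. Count the matches contradicting each formula, compare them with decoys, and reassign with the omitted elements wherever their losses recur above chance.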